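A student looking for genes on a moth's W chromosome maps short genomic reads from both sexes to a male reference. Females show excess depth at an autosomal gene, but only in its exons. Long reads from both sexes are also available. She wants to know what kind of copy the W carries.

**What should she do first?** She should align the long reads with a genomic aligner. Excess female depth spanning exons and variant-rich introns indicates a complete duplicate.

**Why don't the short reads establish a retrocopy?** A complete copy can keep conserved exons while its introns diverge too far for short reads to align, giving the same pattern.

**Does finding no long-read excess exclude a retrocopy?** No, genomic aligners can miss one. She should separately realign candidates, including clipped and unmapped reads, with splice-aware GMAP and look for directly joined exons.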